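To a colloid scientist, a steadily rising stiffness at an oil-water boundary ordinarily means that an adsorbed film is growing. Dense nanoparticles, however, can pile up on the boundary without joining it, probably because moisture aggregates them in the oil. The probe feels both alike. In general, a signal collected across a surface and its surroundings overstates what the surface has taken in.

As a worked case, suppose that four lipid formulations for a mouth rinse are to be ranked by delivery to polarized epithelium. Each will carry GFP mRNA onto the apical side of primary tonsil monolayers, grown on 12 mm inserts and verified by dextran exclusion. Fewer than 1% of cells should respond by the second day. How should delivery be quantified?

A small signal must again be assigned to a thin layer on which other things can lie. The monolayer is the boundary, and unpolarized cells resting above its intact junctions are the pile. Pooled counts would inflate the score of any formulation that favours those cells, and might select the wrong winner. Counting only the topmost cells would enrich for them.

The method must therefore resolve height. Stain fixed inserts for nuclei, ZO-1 and E-cadherin, and acquire confocal stacks in preselected fields, with steps no larger than 1 µm. Trace the monolayer with GFP hidden, then classify every positive in orthogonal views. For each formulation, calculate 100 × integrated positives / all integrated cells, and tabulate overlying cells alongside.

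A living sheet can also build its own pile by extruding cells after entry, in which case that percentage understates delivery. Before treating overlying positives as spurious, count overlying cells on unexposed inserts, inspect apical washes, and check whether positives lie within the sheet at earlier times.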